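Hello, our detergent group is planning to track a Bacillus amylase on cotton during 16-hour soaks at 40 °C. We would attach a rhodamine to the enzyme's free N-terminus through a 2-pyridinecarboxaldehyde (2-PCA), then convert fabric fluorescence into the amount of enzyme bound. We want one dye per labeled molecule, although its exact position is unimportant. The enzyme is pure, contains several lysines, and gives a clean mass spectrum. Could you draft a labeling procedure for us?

Begin with a small pilot that counts dyes on the intact enzyme after dialysis. Simply labeling, desalting and measuring absorbance gives an average, which can conceal a blend of bare and doubly labeled molecules.

Such extra labeling is real on the cytochrome CjX183-D, where up to about two-thirds of the protein holds a second 2-PCA through dialysis, despite having no lysine. On RNase A and myoglobin, the extras dialyze away. Loss is a separate concern, since two days at 37 °C removes more than half the label from RNase A. Those outcomes don't establish what your amylase will do. If it holds extras, its molecules will differ in brightness, and if it sheds dye, fluorescence will stop tracking enzyme.

1. Set up 50 µM amylase with 100 equivalents of your 2-PCA at pH 7.5. Allow 23 hours at 37 °C.
2. Obtain an intact mass spectrum and estimate the shares with no dye, one dye and several. For each expected dehydrated product, include the adduct that is 18 Da heavier.
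3. Dialyze at 4 °C for 24 hours, tolerating some dye loss, and repeat the spectrum. This is your test of selectivity, so don't reject a reagent for extras seen only beforehand.
4. Dialyze against your soak buffer for 16 hours at 40 °C. Remove any detergent from the analytical sample and measure again. Stability in the refrigerator cannot substitute for this step.
5. If multiple dyes survive step 3, or yield or retention is inadequate, run the same pilot with different 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. Any of them can add too many labels, and the final two react with lysine, which your enzyme has. If ethynylbenzaldehyde overshoots, drop to 10 equivalents, which can deliver single labeling at the expense of conversion.

Because position doesn't matter to you, skip site mapping. Scale up the first reagent that leaves no extras after cold dialysis and keeps enough single label through the soak, and calibrate fluorescence against known amounts of that batch.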